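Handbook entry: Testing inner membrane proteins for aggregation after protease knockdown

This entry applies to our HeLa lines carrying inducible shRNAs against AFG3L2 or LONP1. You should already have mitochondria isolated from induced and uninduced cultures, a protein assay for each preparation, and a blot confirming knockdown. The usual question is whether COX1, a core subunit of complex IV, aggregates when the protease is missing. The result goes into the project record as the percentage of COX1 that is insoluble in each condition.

A hasty result would count all pelleted COX1 as aggregate. Mild detergent also leaves behind easily dispersed material, and for a membrane protein this can be most of the signal. Always compare extracts with and without sonication before interpreting a pellet.

1. Adjust mitochondria to 1 mg/mL protein in buffered saline containing protease inhibitors and 1.5% dodecyl maltoside. Leave them on ice for 30 minutes. Matching concentrations gives every sample the same ratio of detergent to protein.
2. Remove an input aliquot and divide the rest in two, so that the comparison comes from a single extract.
3. Sonicate one tube now, beginning with eight 5-second pulses on ice, without heating or frothing. This step matters most because it disperses loose material before the fractions separate. Sonicating a pellet in urea later cannot do that.
4. Spin the tubes together at 20,000 × g for 20 minutes at 4°C, so that sonication is their only difference. Keep the supernatants.
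5. Rinse each pellet twice with PBS to remove soluble carryover. Restore the original lysate volume with buffered 8 M urea and 1% SDS, and shake hard for an hour to dissolve it.
6. Blot equal volumes and compute pellet/(pellet + supernatant). Compare the sum with the input to detect losses. List total COX1 separately, because knockdown may lower it.
7. Probe controls, because sonicators vary. SOD2 and VDAC should be extracted, while a known aggregate, such as TID1 after LONP1 knockdown, should still pellet. If unsure of the setting, add pulses until the COX1 share plateaus while these controls hold.

Record aggregation as supported when the induced sample keeps its excess after sonication. If that excess is released while TID1 remains, record "detergent-insoluble but sonication-sensitive," which does not establish native folding. Keep the unsonicated value too, since weak assemblies may matter. Few proteins have been examined this way, so run the pair for every new target.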